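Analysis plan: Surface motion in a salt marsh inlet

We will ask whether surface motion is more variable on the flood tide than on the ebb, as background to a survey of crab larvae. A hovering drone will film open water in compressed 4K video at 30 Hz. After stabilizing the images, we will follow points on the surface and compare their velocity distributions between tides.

Water without distinct objects makes ordinary KLT tracking jump falsely, and most tracks miss a 0.25-pixel forward-backward criterion. Our candidate is therefore a 129 × 129 window with one pyramid level, which is slower but less jumpy, plus an 8-pixel criterion, usable though not established as optimal.

Because this experience concerns uncompressed, fixed-camera footage at 512 × 512 and 60 Hz, we will first track identical seeds using 31- and 129-pixel windows, one and three levels, and criteria of 0.25, 2 and 8. We will adopt the configuration that follows visible motion with few jumps, at the strictest criterion leaving sufficient tracks.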